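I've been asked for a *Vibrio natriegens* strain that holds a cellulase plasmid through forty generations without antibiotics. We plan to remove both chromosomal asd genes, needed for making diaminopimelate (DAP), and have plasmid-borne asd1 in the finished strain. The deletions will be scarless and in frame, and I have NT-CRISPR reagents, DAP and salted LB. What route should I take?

Polar effects are the standard worry, but in-frame deletions should avoid them. What catches my attention is that one possible route leaves cells reliant on an external supply. Whatever encloses a target can keep an added substance from it. Brain vessels tightly wrapped by astrocytes often stain poorly for collagen, possibly because the antibody is shut out.

My wrapping is the cell envelope. DAP in the medium seems not to rescue this species, perhaps because it stays outside, so deleting both genes first would probably leave me nothing to transform.

The plasmid therefore goes in before the last deletion. I'll remove asd1, introduce its constitutive plasmid copy, free of the asd2 guide target and arms, and then delete asd2 while selecting for both plasmids. This should work without DAP, though it's unproven here. After flanking PCR and sequencing, I'll cure the editing plasmid and measure retention over forty antibiotic-free generations.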